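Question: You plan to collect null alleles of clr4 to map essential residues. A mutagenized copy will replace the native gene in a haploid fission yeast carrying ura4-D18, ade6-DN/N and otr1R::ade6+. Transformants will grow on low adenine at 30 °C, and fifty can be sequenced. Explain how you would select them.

Model answer: The selection infers loss of an activity from a distant consequence. In such assays a null need not give the strongest signal, because the rest of the genotype also affects the output.

Here the output is color, which depends on the endogenous ade6 allele, for reasons not established. Although clr4∆ is nearly white with ade6-m210, it can be distinctly pink with ade6-DN/N. Dismissing pinks as partial alleles would then discard the true nulls. Colonies whiter than the deletion cannot have less Clr4 activity, and may carry a second change affecting chaperones, transcription or pigment synthesis.

Because findings differ among laboratories, I would first establish the null shade by growing clr4∆ and the parent, both with ade6-DN/N, for four days on the same medium. I would sequence colonies matching clr4∆, expected to be pink, and confirm that H3K9me2 falls to background at dg and tlh.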